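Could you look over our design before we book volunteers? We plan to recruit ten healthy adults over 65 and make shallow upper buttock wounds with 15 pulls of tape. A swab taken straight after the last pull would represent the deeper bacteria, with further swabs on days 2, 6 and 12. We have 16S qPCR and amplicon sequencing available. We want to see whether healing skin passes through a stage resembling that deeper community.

You could end up comparing healing skin with background DNA. At this site, 15 pulls can leave nothing bacterial for swab qPCR to detect, since the discarded layers supply most of the signal. I would give the deep reference its own depth.

Start with three to five volunteers, because the evidence is thin and labs disagree. Test 0, 5, 10, 15 and 30 pulls on separate patches by qPCR, including swab, tape and extraction blanks.

If 10 reliably clears the blanks and 15 doesn't, place three 2 cm² baseline patches on one buttock at 0, 5 and 10 pulls. Ten is workable, although it isn't proven best. If the pattern differs, try the deepest reliable level first and adjust the wounds to suit.

Put three 2 cm² wounds on the other buttock, one per visit, using 15 pulls unless the pilot says otherwise. Sample each patch once, with about 50 firm strokes of a buffer-soaked swab. Judge days 2, 6 and 12 against that same person's surface and deep baselines.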